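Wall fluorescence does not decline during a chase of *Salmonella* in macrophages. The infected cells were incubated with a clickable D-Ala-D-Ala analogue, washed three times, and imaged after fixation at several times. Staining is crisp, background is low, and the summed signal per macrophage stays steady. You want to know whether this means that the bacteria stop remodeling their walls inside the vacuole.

Retained probe may be replacing lost label, even with excess unlabeled D-Ala-D-Ala present. Repeat the chase with a fast, reversible inhibitor that you have shown prevents labeling, sampling closely during the first hour. MreB inhibitors may miss septal synthesis, so check septa. In extra wells, remove the inhibitor after an hour and fix 30 and 60 minutes later without adding probe. Loss followed by recovery, with bacteria intact, exposes hidden turnover. This behavior is known from *Chlamydia*, and a full sacculus may really be stable, but conclude that only if label survives a verified block.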